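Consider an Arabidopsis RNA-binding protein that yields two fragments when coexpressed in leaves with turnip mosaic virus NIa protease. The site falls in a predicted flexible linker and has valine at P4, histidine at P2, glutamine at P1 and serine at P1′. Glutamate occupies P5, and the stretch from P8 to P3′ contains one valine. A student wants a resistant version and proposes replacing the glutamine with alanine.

NIa proteases of this kind strongly favor valine at P4 and a small residue at P1′, while occasionally accepting an unusual P1. An alanine introduced at P1 can therefore probably serve as P1′ for a cut one residue upstream, provided that P5 is also valine. Such sites call for alanine at both P2 and P1.

In this example, the upstream shift places glutamate at P4. Moving the cut two residues upstream, or one or two downstream, also fails to put valine there, because the region's only valine belongs to the original register. No alternative site is flagged, and the student should make the single substitution as proposed.

The mutant then receives the ordinary validation. It is tagged at each end and expressed beside the wild type, with active protease and with an inactive control. Both tags are probed, since the two products may accumulate unequally. If the wild type is cut and the mutant gives no detectable fragments, the mutant can be used as resistant under those conditions.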